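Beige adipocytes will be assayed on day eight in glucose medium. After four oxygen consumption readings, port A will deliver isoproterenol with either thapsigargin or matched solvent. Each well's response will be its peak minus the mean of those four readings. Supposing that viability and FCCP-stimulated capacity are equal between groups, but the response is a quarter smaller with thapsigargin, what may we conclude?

Toxicity would be most readers' objection, and equal viability and respiratory capacity answer it.

Subtracting a baseline in an inhibitor experiment can also mislead, because a reference that rises with treatment eats into the result. Thapsigargin can elevate resting adipocyte respiration and thus mimic inhibition of an unaltered peak. For that to happen, the drug must reach the cells before the baseline is read. Here it arrives with the agonist, so all four readings come from untreated cells and the subtraction is sound.

1. Run the injections as drafted.
2. Subtract each well's baseline from its peak, and compare group means.
3. Given the supposed result, report a quarter of the response as thapsigargin-sensitive under these conditions, consistent with partial SERCA dependence.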